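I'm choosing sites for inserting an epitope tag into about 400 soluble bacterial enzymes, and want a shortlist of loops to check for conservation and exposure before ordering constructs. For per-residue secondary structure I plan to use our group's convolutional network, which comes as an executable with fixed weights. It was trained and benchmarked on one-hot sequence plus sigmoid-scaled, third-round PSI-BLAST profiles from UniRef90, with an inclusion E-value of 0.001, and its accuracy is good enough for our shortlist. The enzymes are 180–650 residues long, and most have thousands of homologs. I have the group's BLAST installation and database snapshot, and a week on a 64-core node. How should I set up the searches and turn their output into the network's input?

The network's weights are fixed, so the useful profile is the one that most resembles its training input. The same BLAST installation and UniRef90 snapshot are available, which removes the main sources of mismatch.

One round would be cheaper, and with thousands of homologs the gain in accuracy may level off early, though results on this differ between groups. Even so, shallower profiles would shift the scores the network sees. Many more rounds, or a looser inclusion threshold, could admit unrelated sequences and make predictions worse. Three rounds at 0.001 carry some risk of drift, but the accepted benchmark already includes that risk.

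The hit limit could matter for families this large. A low cap favours close relatives, while a very high one adds diversity and changes the profile. Since the aim is to reproduce the benchmarked behaviour, I would keep the group's setting, along with their filtering and composition options, using defaults where they specified nothing.

Time does not force a shortcut. A week on 64 cores provides about 10,750 core-hours, or 27 per enzyme, and I expect searches at these lengths to take from under one to several core-hours each. Concurrent jobs can share the cached database, although too many could strain memory or disk access. Sixteen jobs with four threads each should leave ample margin, so a faster search tool offers little.

The conversion is where a silent error could enter. The ASCII PSSM contains twenty log-odds columns followed by twenty percentage columns. The first block is the one to pass through 1/(1 + exp(−x)) and join to the one-hot sequence, giving forty values per residue in the order the executable expects.

I would run psiblast on each full-length, untagged sequence against a local copy of the snapshot, with -num_iterations 3, -inclusion_ethresh 0.001 and -out_ascii_pssm, retaining the final matrix when a search converges early. Before launching the batch, I would reproduce the input and prediction for one protein the group has already processed, which tests the column order, scaling and which round's matrix is saved. I am confident this will finish within the week and serve the shortlist.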